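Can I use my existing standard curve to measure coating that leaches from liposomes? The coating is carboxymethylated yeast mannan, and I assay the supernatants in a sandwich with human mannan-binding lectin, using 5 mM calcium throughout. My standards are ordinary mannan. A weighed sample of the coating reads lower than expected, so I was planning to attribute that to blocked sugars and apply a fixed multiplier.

Your coating carries carboxylates, and your standard is neutral. At 5 mM calcium, this lectin can under-read carboxylated mannan even with calcium in enormous excess. Levels of 30 mM and above can restore part of the signal, although that evidence concerns oxidized mannan, so check your derivative.

Titrate both at 5, 30 and 100 mM calcium, including in the washes and detection step. Divide coating concentration by standard concentration at equal, unsaturated, blank-corrected signal. Only the gap left once that ratio plateaus might reflect blocked sugars. Quantify leaching against the coating itself in matching buffer.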